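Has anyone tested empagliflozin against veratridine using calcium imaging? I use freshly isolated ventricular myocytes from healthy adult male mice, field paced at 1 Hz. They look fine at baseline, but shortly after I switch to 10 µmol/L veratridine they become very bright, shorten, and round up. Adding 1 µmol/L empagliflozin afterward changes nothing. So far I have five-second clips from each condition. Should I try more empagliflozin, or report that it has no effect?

Reduce the veratridine to about 20 nmol/L. Your cells are irreversibly overloaded with calcium, so these recordings cannot tell you whether empagliflozin works.

Micromolar doses make sense in whole-cell voltage clamp, where voltage is fixed and the pipette dialyzes sodium. In an intact myocyte, a handful of channels that stay open can prolong depolarization and bring in sodium at every beat. Sodium/calcium exchange then shifts toward calcium loading. This is the likely reason channel potency can overstate the dose you need by a hundredfold or more.

1. Load with 1 µmol/L Fluo-4 AM for 30 to 60 minutes. Pace at 1 Hz, about 10% above threshold, and image under dim light at 20 Hz or faster. Reject cells with unstable transients or unpaced events.
2. Try 20 nmol/L and expect transients between stimuli within minutes. Go down if cells head toward hypercontracture, or up in small increments if nothing happens. You want sustained extra events in cells that survive every stage. Do this pilot carefully, because the starting value has limited support, and temperature and bath calcium may shift it.
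3. Follow one cell through baseline, veratridine, veratridine plus 1 µmol/L empagliflozin, and veratridine alone again. Superfuse each treatment for longer than two minutes.
4. Replace your short clips, which can miss events, with continuous recordings of the final 50 seconds. Save the stimulus times and count every peak that does not match one.
5. Compare within cells, and calculate suppression as 1 − (mean count with veratridine plus empagliflozin)/(mean count with veratridine alone). Expect partial rescue, perhaps about half.
6. Confirm that events return after empagliflozin is removed, which argues against rundown. Check that 5 µmol/L tetrodotoxin, 10 µmol/L ranolazine, or 50 µmol/L lidocaine reduces them, and test empagliflozin alone on normal transients.

Fewer events will not establish selective late current block. For that claim, measure late current, peak current, and sodium/calcium exchange separately.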